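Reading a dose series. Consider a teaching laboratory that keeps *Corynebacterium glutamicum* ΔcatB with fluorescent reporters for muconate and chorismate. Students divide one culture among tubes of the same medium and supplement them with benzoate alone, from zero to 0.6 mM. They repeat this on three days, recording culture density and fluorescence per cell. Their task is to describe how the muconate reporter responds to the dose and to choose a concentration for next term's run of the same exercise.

Plot an ordinary dose-response curve, using the unsupplemented tube as the baseline. For each day, subtract that tube's mean fluorescence from the mean at each dose. Average the differences across days and show their spread. Then choose a dose that lies clearly above background, falls below any plateau and leaves growth intact. Density deserves a look because benzoate can depress both growth and signal, particularly above about 1 mM.

More controls become necessary when cells receive two precursors together. A compound that cannot become the ligand, and produces no signal alone, may still strengthen the response to the true precursor. In this strain, as little as 0.1 mM quinate increases the benzoate-driven signal, an effect that depends on QsuB diverting quinate carbon to protocatechuate. Such feeds call for cultures with neither compound, each alone and both.

The students, however, add only benzoate to a constant medium. Carrying a second reporter does not introduce a second feed, and the titration was made in the very strain that will be used again. Their curve answers the question as it stands.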